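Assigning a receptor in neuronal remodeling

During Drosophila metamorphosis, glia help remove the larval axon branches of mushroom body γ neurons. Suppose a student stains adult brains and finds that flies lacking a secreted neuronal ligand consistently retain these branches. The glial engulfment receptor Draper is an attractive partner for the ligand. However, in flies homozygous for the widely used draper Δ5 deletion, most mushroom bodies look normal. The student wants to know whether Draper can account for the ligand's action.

The comparison can answer this question only if the receptor is truly absent. The Δ5 deletion greatly reduces transcription but leaves some Draper, and most mushroom bodies still prune. A coding null disrupts pruning as consistently as loss of the ligand. Searching for a redundant receptor would thus mean chasing a gap created by the allele. Double mutants could deepen the mistake, since partial alleles are enhanced by defects in shared and parallel pathways alike.

The general procedure begins with the lesion. An allele that impairs transcription while preserving coding sequence is suspect, however severe its effects in other tissues. Follow with a protein blot at the relevant stage, here ideally from pupal brains. Run wild type and, where available, an established null to identify nonspecific bands. Consider the epitope, because an antibody against the C terminus cannot reveal N-terminal fragments. Total mRNA is an unreliable guide to protein loss.

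The decisive step, whenever null status is uncertain, is to obtain a true null before investing in another gene. Remove the coding region or disrupt an essential exon present in all isoforms, and confirm that the protein disappears. CRISPR alleles need this confirmation too, as a frameshift can eliminate a long isoform and leave a short one.

Now examine the null, the older allele, the ligand null and wild type side by side, recording penetrance and severity. Confirm with an independent axon marker, and control for background with rescue, a second null or a deficiency. Matching nulls support one pathway, without proving binding or excluding a co-receptor. A null that remains milder justifies testing other receptors and is the proper parent for double mutants.

Which Draper forms persist in Δ5 is unsettled, and evidence on the size of the masking effect is limited. For another process or gene, measure it through the same four-genotype comparison.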